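Anyone used to human serum would expect the transporter ABCA1 to account for much of the cholesterol that macrophages release. With mouse serum its share is small, possibly because that serum has less of the particle it prefers to load. The human expectation is severalfold too high.

Antifungal peptide doses travel badly too. The stronger of two peptides in low-salt buffer can be the weaker in growth medium, probably owing to salt tolerance, cell density and exposure time. In each case, a number that belongs to one environment gets treated as a property of the molecule.

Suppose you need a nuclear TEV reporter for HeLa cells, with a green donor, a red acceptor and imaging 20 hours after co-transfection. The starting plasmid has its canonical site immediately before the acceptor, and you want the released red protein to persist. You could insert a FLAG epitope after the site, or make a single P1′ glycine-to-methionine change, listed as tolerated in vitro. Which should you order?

"Tolerated" is another measurement tied to its environment. The digest is the human serum or the buffer, and your nucleus is the unfamiliar setting. Expect the listing to flatter the methionine version, so that cells containing active protease would score as negative.

Retesting alone won't rescue this construct, because its junction needs changing. A folded neighbour can leave a TEV site mostly uncut overnight, probably by shielding it, and methionine can then remove nearly all cleavage. A charged spacer allows almost complete cutting and preserves the acceptor.

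1. Keep glycine and order the FLAG insertion, about ten residues in all.
2. Titrate protease plasmid, dividing FRET efficiency with protease by that without.
3. Accept the reporter when a modest dose brings this near zero, with little scatter and a calibrated donor-to-acceptor ratio near one.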